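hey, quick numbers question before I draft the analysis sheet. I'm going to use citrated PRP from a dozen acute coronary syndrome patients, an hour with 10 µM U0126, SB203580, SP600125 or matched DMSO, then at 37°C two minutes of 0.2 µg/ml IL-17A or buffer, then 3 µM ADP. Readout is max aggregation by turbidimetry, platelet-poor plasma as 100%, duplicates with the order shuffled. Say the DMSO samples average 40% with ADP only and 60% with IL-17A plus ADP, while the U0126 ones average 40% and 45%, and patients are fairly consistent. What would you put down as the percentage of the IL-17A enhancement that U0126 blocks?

Compare the IL-17A increment within each pretreatment. With DMSO it adds 60 − 40 = 20 percentage points, and with U0126 it adds 45 − 40 = 5, so the inhibitor removes 15 of the 20 points.

That comparison could be distorted if U0126 aggregated resting platelets by itself during the hour, but there's little reason to expect that from a MEK inhibitor at 10 µM. It would also affect both U0126 arms, so a simple offset would subtract out. Your ADP-only response is 40% with or without the drug, which gives no sign of a shifted baseline or spent platelets, and 45% leaves plenty of room below the assay's ceiling.

In the sheet, calculate both increments for each patient from the averaged duplicates and compare them as paired data. Take the headline figure from the mean increments, since individual ratios get noisy when the denominator is small. I'd put down 100 × (1 − 5/20), so U0126 blocks 75% of the IL-17A enhancement.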